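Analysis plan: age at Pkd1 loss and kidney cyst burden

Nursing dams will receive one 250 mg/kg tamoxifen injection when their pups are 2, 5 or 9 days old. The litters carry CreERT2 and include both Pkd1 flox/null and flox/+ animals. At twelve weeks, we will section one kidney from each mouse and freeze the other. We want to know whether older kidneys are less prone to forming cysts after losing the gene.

Cyst burden will be attributed to developmental stage only where deletion is comparable. Equal maternal doses cannot ensure this, even after adjustment for pup weight. Measured deletion can drop from roughly a quarter of alleles at day 2 to about 1% after the first week. That expectation rests on limited evidence, so we will measure Pkd1 itself for each injection day, across several litters.

We will use Cre-positive flox/+ kidneys, because a rearranged null allele can distort copy counts. Duplex droplet digital PCR will give R, the ratio of copies inside and outside the floxed region. Percent deletion is 200 × (1 − R/R0), where R0 is the wild-type ratio.

Excised DNA may persist as circles that register as undeleted, so a calibrated recombined-junction assay will confirm all three groups. For day 9, we will assume 1% deletion or less, load 100 ng per well and merge wells to reach 100 junction positives. Ratio results within the scatter of undeleted controls will be reported as upper bounds that assume no retained circles.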